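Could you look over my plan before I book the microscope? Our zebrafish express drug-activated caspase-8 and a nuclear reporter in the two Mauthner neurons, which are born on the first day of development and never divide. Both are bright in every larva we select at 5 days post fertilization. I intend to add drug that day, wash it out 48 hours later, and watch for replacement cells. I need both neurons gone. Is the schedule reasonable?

Yes, start on day 5. A bright reporter can mislead when the target population is still proliferating, as larval acinar tissue is until about day 7. There, immature cells probably turn on the transgene after washout and survive, so treatment should wait until division slows. Your two neurons stopped dividing long ago, and you can see that both express the construct. No immature members of the population are waiting to appear, so postponing gains nothing. Pilot the dose and exposure as usual, include vehicle controls, and confirm that both nuclei are gone once debris clears.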